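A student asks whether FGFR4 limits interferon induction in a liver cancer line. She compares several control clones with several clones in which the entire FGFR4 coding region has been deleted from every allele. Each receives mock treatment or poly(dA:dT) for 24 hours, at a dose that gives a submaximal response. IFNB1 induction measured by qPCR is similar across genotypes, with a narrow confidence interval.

Question 1. When can stimulation hide an effect by restoring the target?

Answer. This can happen with shRNA, because the intact gene keeps producing transcripts that may accumulate again.

Question 2. Must she check for FGFR4 recovery at harvest?

Answer. No. Her cells lack the coding region, so no stimulus can bring its product back.

Question 3. How should she proceed?

Answer. She should test the genotype-by-treatment interaction on IFNB1 ΔCq as usual, using clones as replicates. She can report, with the interval, that FGFR4 loss did not detectably alter induction under these conditions.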